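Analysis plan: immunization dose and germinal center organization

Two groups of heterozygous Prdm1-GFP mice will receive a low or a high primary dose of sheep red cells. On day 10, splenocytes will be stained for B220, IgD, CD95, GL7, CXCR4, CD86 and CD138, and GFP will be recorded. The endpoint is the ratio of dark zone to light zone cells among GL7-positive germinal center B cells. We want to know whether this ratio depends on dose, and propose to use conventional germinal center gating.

Conventional gating will be used. In these mice at this time, a GL7 gate omits some mutated, GFP-bright cells, which matters when the aim is to recover mutated reporter-expressing cells as a whole. Our endpoint is defined within GL7-positive cells. Cells without GL7 belong to neither its numerator nor its denominator, and adding them would change the quantity being measured.

The analysis will run as follows.

1. Debris, doublets and dead cells will be removed, with compensation set from single-color controls that include GFP.
2. Germinal center cells will be identified as B220-positive, IgD-low, CD95-positive and GL7-positive. The GL7 boundary will be set with reference to follicular B cells and held constant within each acquisition session. Both dose groups will be represented in every session.
3. Cells inside this gate will be included whatever their GFP or CD138 level, since neither marker forms part of the endpoint.
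4. CXCR4 will be plotted against CD86. CXCR4-high, CD86-low cells will be counted as dark zone, and CXCR4-low, CD86-high cells as light zone. An analyst unaware of dose will draw these regions with the help of fluorescence-minus-one controls and apply them to both groups.
5. For each mouse, the ratio will be the dark zone count divided by the light zone count. Both counts will be reported, along with the frequency of GL7-positive germinal center cells among B cells.
6. Log ratios will be compared by Welch's t-test, with the mouse as the experimental unit. The difference will be back-transformed to a fold change with a 95% confidence interval.

Conclusions will refer to the zonal composition of the GL7-positive compartment. That question needs no extra sorting or mutation sequencing, so the standard gate is adopted for all samples.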